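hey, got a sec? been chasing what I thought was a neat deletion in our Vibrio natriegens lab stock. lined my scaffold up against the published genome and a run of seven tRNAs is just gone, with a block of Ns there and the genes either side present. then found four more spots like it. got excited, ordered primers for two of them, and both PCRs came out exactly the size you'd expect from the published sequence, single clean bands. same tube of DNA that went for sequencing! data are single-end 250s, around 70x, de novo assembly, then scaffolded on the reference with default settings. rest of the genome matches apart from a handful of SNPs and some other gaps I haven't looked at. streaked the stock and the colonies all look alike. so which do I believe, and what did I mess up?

Believe the PCR. Those tRNAs are almost certainly still there, and your stock sounds fine. The only slip was reading Ns as a deletion: they mean the scaffolder placed two contigs next to each other without knowing what lay between. The number of Ns may be just a default.

V. natriegens has about a dozen rRNA operons and many tRNA genes in tandem arrays. Single-end 250s can't resolve repeats longer than a read, so the assembler breaks there, and the missing sequence ends up in small, unplaced contigs or gets discarded. That's how a whole array vanishes without leaving even one copy. Expect your scaffold's tRNA count to be well short of the published one, and more of the same reads won't fix it.

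To check all five spots at once, map the raw reads to both published chromosomes with BWA-MEM and look in IGV. Keep reads with mapping quality zero, because filtering them out makes repeats look deleted. An assembly gap will have roughly normal coverage, whereas a real deletion gives reads joining the two flanks, with a coverage hole over any unique sequence. Check your other gaps the same way. Many will probably be rRNA operons, taking their tRNAs with them, but a lone tRNA missing from unique sequence would deserve a closer look.

For a proper list of differences from the published strain, run breseq on the reads, which will also check those SNPs. If a spot stays ambiguous, PCR from unique flanking sequence and Sanger sequence the product. I wouldn't order more primers before that, and you only need Nanopore reads if you want a closed genome.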